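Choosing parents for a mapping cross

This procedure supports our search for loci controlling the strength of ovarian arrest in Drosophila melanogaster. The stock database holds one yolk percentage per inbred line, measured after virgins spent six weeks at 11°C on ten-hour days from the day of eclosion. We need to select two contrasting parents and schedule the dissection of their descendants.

Each database value is a snapshot of ovaries that keep changing in the cold. Around half of females may have yolk within two weeks, few near week three, and about half again from weeks six to nine. A six-week ranking can therefore lead you to map escape from arrest when you meant to map its depth.

1. Before crossing, sample candidate lines after 0, 1, 2, 3, 4, 6 and 9 weeks. This is the essential step, because the expected timing comes from one laboratory and may shift with background.
2. Use four or more separate groups of ten each time, counting females with any chamber at stage 8 or later. Replication keeps one odd vial from determining a parent.
3. Tabulate each line's minimum separately from its late values, since these describe depth and maintenance respectively.
4. Choose parents with clearly different minima. Forty females give uncertainty of up to about 15 percentage points either way before vial effects, so small gaps are unreliable.
5. Dissect descendants when both parents are near their lows, with parental controls alongside. If those periods do not overlap, sample at both, or timing could masquerade as depth.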